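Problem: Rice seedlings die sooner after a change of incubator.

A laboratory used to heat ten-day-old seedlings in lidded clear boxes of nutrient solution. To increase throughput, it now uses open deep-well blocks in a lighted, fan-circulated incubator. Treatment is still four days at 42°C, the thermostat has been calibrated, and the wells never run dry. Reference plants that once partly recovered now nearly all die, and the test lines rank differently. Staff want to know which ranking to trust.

Run every line at both moderate and near-saturated humidity, using the same vessels and air temperature. The lids probably kept the air moist. Without them, transpiration can exceed uptake and kill shoots whose roots remain submerged. Humid air can improve survival even though it limits evaporative cooling. Simply shortening the treatment might restore survivors, but would not reveal what the ranking measures.

1. Measure humidity at shoot height, aiming for about 65% and close to 100%. Calculate vapor pressure deficit in kPa as 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100), with T in °C. At 42°C, these settings give about 2.9 kPa and nearly zero. Keep the solution ample and replenished.

2. Pilot exposures around three and four days, avoiding complete death or survival. Then perform three independent experiments with about 50 seedlings per group, and score after about ten days of recovery.

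3. Sample leaves for at least 36 hours, since lines may look alike for the first day. Weigh them fresh, after soaking overnight, and after drying. Relative water content is 100 × (fresh weight − dry weight)/(turgid weight − dry weight). Measure stomatal conductance and density too.

4. Compare each line with the reference at each humidity. An advantage that diminishes near saturation points to water retention. Any remainder suggests other protection, so examine heat shock protein induction during the first 30 minutes of heating.

5. Log leaf and solution temperatures. If plants in the drier air are no hotter, yet lose more water and die more often, dehydration probably outweighs cooling.

Report both rankings with their humidities, because each weights water retention differently. The supporting evidence is confined to one japonica background and lacks leaf temperatures, so determine the size of the effect locally. Do not assume that it extends to short shocks, flowering plants or field crops.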